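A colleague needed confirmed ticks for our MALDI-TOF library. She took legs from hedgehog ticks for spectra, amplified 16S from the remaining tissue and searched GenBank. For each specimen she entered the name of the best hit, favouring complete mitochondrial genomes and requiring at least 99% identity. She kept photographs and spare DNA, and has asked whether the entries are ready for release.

Species names in GenBank are supplied by depositors, and even a complete mitogenome can contain a region belonging to another species. Her threshold cannot catch this, because a wrongly named record can match perfectly. The library would then repeat that name whenever a similar spectrum appeared. I would hold the release until she has done the following.

She should list the ticks plausible on local hedgehogs, including *Ixodes hexagonus* and *I. ricinus*, and obtain several 16S sequences from independently identified vouchers of each. Coverage matters most where a species is absent, since it cannot produce a rival hit to alert her.

Next, she should cut those sequences and her chosen mitogenomes down to the amplified region, align them with her reads and build a maximum-likelihood tree with bootstrap support. Any hit lying away from its namesakes should be set aside for verification.

Spectra can be released where the tree, the photographs and COI from the spare DNA agree. The other specimens should keep provisional names.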